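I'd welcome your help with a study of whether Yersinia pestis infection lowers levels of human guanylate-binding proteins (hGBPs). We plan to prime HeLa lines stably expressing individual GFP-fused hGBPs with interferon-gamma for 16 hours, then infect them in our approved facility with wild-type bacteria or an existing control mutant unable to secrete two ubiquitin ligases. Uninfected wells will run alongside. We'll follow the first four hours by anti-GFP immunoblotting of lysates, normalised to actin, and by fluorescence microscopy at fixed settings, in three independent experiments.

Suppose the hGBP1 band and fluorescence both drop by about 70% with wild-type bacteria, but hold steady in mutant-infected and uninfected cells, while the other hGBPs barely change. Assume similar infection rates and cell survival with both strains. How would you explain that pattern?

The obvious reading is that one or both secreted ubiquitin ligases cause selective degradation of hGBP1, most likely by marking it for the proteasome. Losing both the band and the fluorescence points to loss of protein, since redistribution or quenching would leave the band intact. Similar infection and survival rule out unequal exposure or cell loss as likely explanations.

One might wonder whether the GFP tag or artificial expression makes hGBP1 unusually easy to destroy. An inherently unstable fusion, or one sensitive to the general stress of infection, would not explain why levels hold steady with the mutant. If GFP itself were the target, or infection silenced the expression construct, the other tagged hGBPs should fall too. The tag would have to create a ligase-dependent vulnerability in hGBP1 alone, which is far less likely than recognition of hGBP1 itself. Overexpression would, if anything, tend to saturate the degradation machinery and reduce the fractional loss, while interferon priming supplies the protein's usual partners. The fusion is therefore no good reason to doubt the result.

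The straightforward explanation holds. Wild-type Y. pestis selectively lowers hGBP1, by about 70% within four hours in these cells, in a way that depends on one or both secreted ligases and is best explained by ubiquitin-mediated degradation.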